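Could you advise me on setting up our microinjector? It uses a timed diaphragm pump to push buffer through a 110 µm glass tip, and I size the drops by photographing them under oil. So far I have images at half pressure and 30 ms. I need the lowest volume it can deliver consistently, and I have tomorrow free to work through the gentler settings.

Spend tomorrow at maximum pressure instead. The pump probably needs time to overcome the tip's capillary threshold, so gentle settings eject reliably only with longer pulses, roughly doubling the minimum volume. Start at 10 ms without a restrictor, and shorten by 1–2 ms at a time, sizing several drops per setting with V = πd³/6. Once you see misses or sharply rising scatter, go back one step. This advice has had little testing across devices, so verify your chosen pulse on a new batch of drops.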